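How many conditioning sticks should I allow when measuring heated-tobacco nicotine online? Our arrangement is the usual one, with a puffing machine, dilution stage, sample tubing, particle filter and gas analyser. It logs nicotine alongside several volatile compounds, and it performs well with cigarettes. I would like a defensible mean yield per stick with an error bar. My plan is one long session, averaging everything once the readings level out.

Allow none, and count from the first stick on a clean path. With heated tobacco, the sampling system can become a growing nicotine sink, probably because deposited liquid absorbs nicotine and gives it back gradually. Waiting for level readings can therefore select the most biased sticks. Good cigarette performance does not test for this.

1. Install short, clean tubing and an unused filter before every run.
2. Set the dilution and log sample flow. Too little dilution can overload the filter and cost something like half the particulate yield. Too much pushes nicotine towards its quantification limit, around 1 ppm for an FTIR, where its tail disappears.
3. Do one exploratory series of at least ten sticks. Record lag as nicotine's peak time minus that of a volatile such as acetaldehyde.
4. Find each yield from Y = Q × ∫(C − background) dt, using total diluted flow Q and diluted mass concentration C referred to the same temperature and pressure. Cover the whole tail. Using peak concentration gives only an upper bound.
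5. Plot lag and yield by stick number, and accept only the unbroken opening stretch before either deteriorates. Three or four sticks is a sensible first guess. You could stop before the first stick whose lag has grown by more than one measurement interval, or whose yield has fallen by more than twice the standard deviation of replicate first sticks. Those thresholds are untested.
6. Repeat runs of that length, cleaning between them. Average each run, and publish the mean and spread across runs with your stopping rule.

Check that cleaning resets both size and timing, and puff plain air to look for carryover. Also compare against pads and chromatography, since a new filter can still catch nicotine in droplets.

The evidence is qualitative and limited, so let your own series decide. Stable timing and recovery would justify longer sessions. Heating the entire path might help, but you would need to verify it.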